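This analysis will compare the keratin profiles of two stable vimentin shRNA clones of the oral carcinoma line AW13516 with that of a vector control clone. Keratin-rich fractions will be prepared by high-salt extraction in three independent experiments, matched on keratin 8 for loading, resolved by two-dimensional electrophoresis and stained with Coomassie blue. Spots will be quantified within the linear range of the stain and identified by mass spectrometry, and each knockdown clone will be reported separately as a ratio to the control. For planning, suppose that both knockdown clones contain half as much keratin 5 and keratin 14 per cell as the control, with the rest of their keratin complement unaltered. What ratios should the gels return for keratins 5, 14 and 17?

The gels should return knockdown-to-control ratios of about 0.5 for keratin 5, 0.5 for keratin 14 and 1.0 for keratin 17, in each of the two clones.

Matching the samples on keratin 8 means that each ratio is the per-cell change in the keratin of interest divided by the per-cell change in keratin 8. A shift in keratin 8 would therefore distort every ratio by the same factor. For example, keratin 8 would have to double to make an unchanged keratin 14 appear halved, and keratin 17 would then appear halved too. In the case we are planning for, however, keratin 8 is part of the unaltered complement. The divisor is 1, and equal amounts of keratin 8 represent equal numbers of cells.

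Each knockdown gel will thus carry half as much keratin 5 and keratin 14 as the control gel and the same amount of keratin 17. It will carry somewhat less keratin in total, as it should. Since the spots are quantified within the linear range of the stain, their integrated intensities will follow those amounts, with some scatter among the three experiments.

We will read this pattern in both clones as a selective twofold reduction in the keratin 5 and 14 pair, with keratin 17 unchanged. Keratin 8 will read 1.0 by construction.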